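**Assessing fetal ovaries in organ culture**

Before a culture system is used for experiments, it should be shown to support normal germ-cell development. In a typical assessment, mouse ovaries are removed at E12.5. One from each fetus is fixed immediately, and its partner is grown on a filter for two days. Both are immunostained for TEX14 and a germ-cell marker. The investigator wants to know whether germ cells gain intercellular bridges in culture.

Add RacGAP to the stain and use it to identify bridges. TEX14 arrives gradually, reaching about half of bridges at E12.5 and about 90% by E14.5 in vivo. Maturation during culture can therefore masquerade as new connections, even when both markers are required.

With TEX14 hidden, count RacGAP rings linking germ cells (B) and the germ cells in that volume (N). Then count the rings carrying any TEX14 (T). Report B/N for abundance and T/B for maturity. These percentages are provisional and may differ in explants, so determine T/B in both groups.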